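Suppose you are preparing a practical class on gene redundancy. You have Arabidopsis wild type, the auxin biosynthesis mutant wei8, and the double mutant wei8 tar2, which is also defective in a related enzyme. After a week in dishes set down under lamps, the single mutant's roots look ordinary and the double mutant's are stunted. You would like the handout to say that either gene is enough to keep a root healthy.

Before you print that, remember that you have tested just one environment, and a forgiving one. A backup gene can be adequate there and fall short elsewhere.

Sow wild type and wei8 together, chill the seeds, and give them two hours of light. Now stand the plates vertically. Leave them in darkness for three days, then in continuous light for four, still standing. Have your students trace where the roots went and inspect stained tips under the confocal microscope.

Wild type should head downward with a tidy meristem. In wei8, expect badly disrupted gravitropism and degenerating meristems, the very features you were going to reserve for the double mutant. No second mutation is needed.

Could you leave the dishes flat and change only the lighting? You would get shorter roots, but a far weaker demonstration. We do not know why orientation matters so much, and the evidence is still narrow, so rehearse both arrangements in your own chamber. Then show the class the mild and severe conditions side by side.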